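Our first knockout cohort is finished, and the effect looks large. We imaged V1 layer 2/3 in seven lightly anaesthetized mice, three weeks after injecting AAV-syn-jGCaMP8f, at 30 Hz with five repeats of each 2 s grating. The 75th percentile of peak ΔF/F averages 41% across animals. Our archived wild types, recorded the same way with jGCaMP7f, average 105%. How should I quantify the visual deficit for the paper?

These numbers do not yet show a deficit. With your protocol, jGCaMP8f peaks are about 0.4 times those of jGCaMP7f, so healthy mice should score near 105% × 0.4 = 42%, almost exactly what you have.

The jGCaMP8 variants all respond more strongly to one spike, but their grating ratios are roughly 0.4 for 8f, 0.85 for 8m and 1.9 for 8s. Sampling every 33 ms misses fast peaks, and quick decay probably limits summation.

First, confirm that both datasets use 0.7 times neuropil subtraction, a 0.7 s prestimulus baseline and preferred-stimulus peaks. Select cells by one-way ANOVA at P < 0.01 for an evoked increase, without an amplitude floor.

Next, record wild-type littermates with jGCaMP8f at the same stimulus and frame rate, and compare genotypes using one score per mouse. The conversion is too thinly supported to establish or exclude a modest deficit.

To gauge missed peaks, image a small field at about 120 Hz and compare it with every fourth frame, treating blanks identically. Faster scanning may not restore your old amplitudes.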